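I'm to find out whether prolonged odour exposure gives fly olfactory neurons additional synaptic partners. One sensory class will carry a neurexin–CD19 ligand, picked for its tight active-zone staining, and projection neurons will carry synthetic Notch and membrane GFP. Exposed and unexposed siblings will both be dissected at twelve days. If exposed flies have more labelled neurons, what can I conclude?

Reporter accumulating with age would be the first objection, but the groups are age-matched. The weaker link is that a reagent's appearance is vouching for its behaviour. Markers can be in order while a more demanding function fails, much as stem-cell-derived pancreatic progenitors can carry the right identity proteins and still make few insulin-producing cells.

Tight staining is my identity marker, and synapse-only signalling is the function I haven't measured. If exposure merely increased contact between neighbouring processes, I might count that as new synapses. I could conclude only that more cells were labelled.

Neurexin ligands can mark non-partner projection neurons in spite of their enrichment, probably because some ligand remains outside synapses. This doesn't turn up uniformly across labs, so I need my own test. In unexposed flies, I'll compare neurexin with the more promising synaptobrevin and syndecan fusions, counting labelled uniglomerular neurons with dendrites outside the donor glomerulus. Only a ligand that stays at driverless background goes into the exposure experiment, and added partners will still need confirmation by electron microscopy.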